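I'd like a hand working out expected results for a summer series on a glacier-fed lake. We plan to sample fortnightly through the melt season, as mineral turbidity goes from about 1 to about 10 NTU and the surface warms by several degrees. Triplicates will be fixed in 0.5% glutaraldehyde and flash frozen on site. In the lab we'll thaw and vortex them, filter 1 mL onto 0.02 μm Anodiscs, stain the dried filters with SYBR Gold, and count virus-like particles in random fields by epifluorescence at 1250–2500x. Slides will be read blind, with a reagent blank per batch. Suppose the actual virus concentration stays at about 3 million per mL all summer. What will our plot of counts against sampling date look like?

A constant virus concentration, processed the same way each time, should give a flat plot near 3 million per mL.

What could bend it is glacial flour hiding viruses as turbidity rises, which would require minerals to cover a substantial share of the filter. As a rough estimate, 10 NTU corresponds to 10–20 mg/L of sediment, so 1 mL deposits 10–20 µg. With a density of about 2.7 g/cm³ and grains around 1 µm thick, that covers some 4–7 mm² of a filtration area of roughly 200 mm², or 2–4%. Even grains half as thick would leave over 90% of the surface clear. A loss of a few percent is smaller than the roughly 10–20% scatter expected between replicate counts. Any loss from fixation and freezing should be similar on every date.

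The flat line therefore holds. Expect points scattered around, or slightly below, 3 million per mL all summer, with no appreciable decline as the lake turns cloudy.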